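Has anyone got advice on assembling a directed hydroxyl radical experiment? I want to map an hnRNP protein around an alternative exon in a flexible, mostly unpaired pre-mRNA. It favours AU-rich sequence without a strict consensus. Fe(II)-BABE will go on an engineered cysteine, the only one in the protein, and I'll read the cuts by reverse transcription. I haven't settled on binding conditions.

Best answer: With only one cysteine, you can set aside the common fear of labelling several positions. The harder issue is weak discrimination on a wide-open substrate. A probe can be attached at exactly one point and still mark many places, because its carrier binds many places. Your protein may decorate AU patches throughout the transcript, making a localised contact look diffuse.

Dilute nuclear extract can yield a more readable pattern than clean buffer. Its proteins probably compete away enough incidental binding to outweigh the scavenging, though the evidence is slim.

Begin with 0.1 µM RNA, 0.9 and 1.2 µM conjugate, 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. Don't substitute reticulocyte lysate, whose catalase destroys the peroxide. Compare reactions with and without extract, each against its own mock-conjugated cysteine-free control, and favour the condition that most consistently gives cuts at least twofold above that control.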